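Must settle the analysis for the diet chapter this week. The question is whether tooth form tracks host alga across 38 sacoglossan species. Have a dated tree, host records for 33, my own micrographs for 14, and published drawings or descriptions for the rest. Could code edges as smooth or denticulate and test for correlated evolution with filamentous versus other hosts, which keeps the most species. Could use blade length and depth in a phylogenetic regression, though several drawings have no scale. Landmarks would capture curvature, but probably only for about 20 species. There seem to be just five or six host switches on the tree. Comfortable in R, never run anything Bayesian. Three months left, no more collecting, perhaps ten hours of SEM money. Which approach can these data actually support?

My best option is a phylogenetic regression of log blade depth/length on filamentous versus other hosts. The ratio needs no scale, so I can use any of the 33 species with a host record and a true side view. Five or six switches will only reveal a large, consistent effect, so I'll emphasise effect size and call the result exploratory.

This week I'll fix the measurement points, measure mature, unworn teeth in ImageJ, and compare drawings with my micrographs wherever both exist. Then I'll fit phylolm with Pagel's lambda and 1,000 bootstrap replicates. As checks, I'll refit under Brownian motion, add image source as a covariate, and drop each switched clade in turn. If one clade carries the result, that is the finding.

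The main figure will show the ratio beside the tree, with the direction of change at each switch. Those sister comparisons are also my fallback if too few drawings prove usable.

Edge type stays descriptive, because Pagel's correlation test can mislead with so few origins, and drawings may omit fine denticles. One Elysia radula can also carry both smooth and denticulate teeth, so I'll mark "smooth" as unconfirmed where it rests on a few teeth or light microscopy. Landmarks are worthwhile only if curvature is central and those 20 species span most switches.

I'll spend about seven SEM hours on existing specimens from either side of the switches and reserve three for repeats, finishing within a month to leave two for writing.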